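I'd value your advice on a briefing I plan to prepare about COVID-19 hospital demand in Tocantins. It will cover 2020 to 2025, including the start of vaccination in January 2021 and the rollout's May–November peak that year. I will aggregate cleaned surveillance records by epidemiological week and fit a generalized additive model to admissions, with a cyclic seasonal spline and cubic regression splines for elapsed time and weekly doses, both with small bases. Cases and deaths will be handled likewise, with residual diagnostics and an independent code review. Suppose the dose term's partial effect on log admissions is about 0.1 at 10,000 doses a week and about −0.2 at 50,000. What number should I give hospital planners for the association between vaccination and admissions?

I first need a contrast, because a smooth's partial effects are centred on an arbitrary zero. Going from 10,000 to 50,000 weekly doses changes log admissions by −0.2 − 0.1 = −0.3, and exp(−0.3) is about 0.74.

Could doses track time too closely for the terms to be separated? The time spline would have to reproduce most of the dose curve. Weekly doses start at zero, surge in 2021 and fall away, which a small basis spread over six years can follow only loosely. I would expect some overlap and check concurvity, but not enough to discard the contrast.

I also wonder whether planners will read it as vaccine effectiveness. Weekly doses measure campaign pace, whereas protection accumulates and persists, so much of the lasting benefit will sit in the time trend. That affects the wording, though the arithmetic stands.

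I would report that modelled weekly admissions were about 26% lower at 50,000 doses a week than at 10,000, adjusted for season and long-term trend, or roughly 74 admissions for every 100. I would attach an interval calculated for that contrast and label it a historical association, which does not predict how many beds extra doses would free.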